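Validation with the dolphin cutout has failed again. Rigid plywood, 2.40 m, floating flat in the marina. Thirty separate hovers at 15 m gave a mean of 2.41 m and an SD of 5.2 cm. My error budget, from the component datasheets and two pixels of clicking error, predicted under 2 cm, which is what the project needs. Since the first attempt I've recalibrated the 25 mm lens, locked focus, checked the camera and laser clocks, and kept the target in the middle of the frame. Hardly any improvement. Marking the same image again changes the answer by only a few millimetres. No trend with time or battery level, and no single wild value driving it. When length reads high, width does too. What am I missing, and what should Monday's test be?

My best bet is that you're flying too low for your real height error. Length and width moving together indicate a scale error, and your 2.2% scatter equals about 32 cm at 15 m. Tilt and erratic returns over water can make height error several times the datasheet figure. At 45 m, the same 32 cm costs only 0.7%, or 1.7 cm, and your marking is good enough to afford coarser pixels.

First, check the heights actually used in the calculation. Rounding to whole metres, or accidentally using barometric height, could produce this much scatter.

On Monday:

1. Fly ten separate hovers each at 15, 30, 45 and 50 m, well clear of boats and pontoons, taking five photos per hover and logging raw range, signal strength and tilt.
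2. Correct for tilt if the laser is fixed to the airframe, reject weak returns and use the median over two seconds.
3. Compare bias and SD by height, since laser error may grow with range. Confirm the best height on fresh flights, checking that landmarks stay clear.

Including clicking error, I'd expect roughly 2 cm at 45 to 50 m. That's borderline, so plan to average two or three separate hovers.

If climbing doesn't help, repeat on flat ground. If that's noisy too, check residuals against tilt, then test the stationary rig against a wall at a taped 15 m to see whether range or pixel length wanders. If only water is noisy, borrow a laser proven over water, or scale from a floating reference in the same frame where practical.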